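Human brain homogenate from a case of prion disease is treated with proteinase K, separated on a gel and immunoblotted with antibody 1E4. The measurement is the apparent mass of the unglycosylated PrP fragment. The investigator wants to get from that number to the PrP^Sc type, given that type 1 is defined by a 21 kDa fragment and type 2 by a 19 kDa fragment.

Start from what makes a band visible:

Signal ≈ amount of fragment surviving digestion × antibody response to that fragment.

If gentler digestion merely left longer fragments, 19 kDa would always mean type 2. But a short, fragile fragment that the antibody favors could dominate until more enzyme removed it. This explanation is unproven, but it fits how 1E4 behaves. At 5–10 µg/ml proteinase K, both type 1 and protease-sensitive abnormal PrP can read 19 kDa.

Since three sources can give one reading, that reading identifies none of them. They differ in survival, so dose is the variable to change.

1. Digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, and probe with 1E4 and 3F4.
2. Read above 25 µg/ml, normally at 50 or more, where type 1, type 2 and non-CJD controls give 21 kDa, 19 kDa and nothing.
3. Assign type 1 if 21 kDa takes over, type 2 if 19 kDa persists with both antibodies, and neither if nothing survives.

Very few brains underlie these thresholds, so your controls must set the working dose.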